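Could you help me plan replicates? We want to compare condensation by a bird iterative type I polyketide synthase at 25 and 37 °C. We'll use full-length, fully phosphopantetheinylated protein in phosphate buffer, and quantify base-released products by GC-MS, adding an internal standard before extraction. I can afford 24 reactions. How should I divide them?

Uneven extraction is the usual worry, but your internal standard corrects for that.

Before replicating, I'd ask whether the reacting parts have lost anything that normally holds them together, since that can hide real activity. An acyl carrier protein (ACP) cut from such a synthase can load normally yet give no product with its own active ketosynthase, possibly because it relies on being tethered. That is why assays of separated domains should include free-standing *E. coli* holo-ACP. Your protein is full length, however, so its carrier remains attached and needs no substitute.

Use three independent preparations at both temperatures. For each of those six combinations, run three time points to find the linear range, plus a cerulenin-inhibited control. Then compare rates within each preparation.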